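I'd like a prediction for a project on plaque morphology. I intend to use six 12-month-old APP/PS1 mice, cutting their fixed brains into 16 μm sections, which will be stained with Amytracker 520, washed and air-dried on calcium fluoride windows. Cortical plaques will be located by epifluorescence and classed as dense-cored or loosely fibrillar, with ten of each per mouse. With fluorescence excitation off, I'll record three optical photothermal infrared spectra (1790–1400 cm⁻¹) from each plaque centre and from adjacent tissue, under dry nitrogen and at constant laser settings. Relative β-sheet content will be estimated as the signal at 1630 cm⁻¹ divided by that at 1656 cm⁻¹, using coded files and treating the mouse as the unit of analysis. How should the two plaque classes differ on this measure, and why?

The ratio depends on how backbone structure shifts the amide I band. Stacked β-strands in amyloid fibrils absorb near 1630 cm⁻¹, whereas helical and disordered protein contributes mainly around 1645 to 1660 cm⁻¹. A dense core is largely tightly packed Aβ fibrils, while the centre of a loose plaque contains fibrils interspersed with other tissue proteins. Dividing one signal by the other largely cancels the amount of material, leaving a measure of the β-sheet fraction.

One concern is that Amytracker accumulates most in dense cores and could add its own infrared absorption. To create the expected difference, it would have to absorb selectively near 1630 cm⁻¹ at a sizeable fraction of the protein signal. However, each bound dye molecule is accompanied by many peptides, each with about forty strongly absorbing backbone amides. After washing, amide groups should outnumber dye molecules by roughly hundreds to one or more, so any dye contribution should be minor.

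The dye could also absorb the visible probe beam, which remains on when fluorescence excitation is off. Amytracker 520 is excited mainly in the blue, so absorption should be weak with a green probe and negligible with a near-infrared one. The photothermal signal is also detected at the infrared pulse frequency, and a change in overall sensitivity cancels in the ratio. At non-damaging powers, this is unlikely to alter the ranking.

Dense-cored plaques should therefore show the higher 1630/1656 ratio, with a distinct peak or strong shoulder near 1630 cm⁻¹. Loosely fibrillar plaques should be intermediate, and adjacent tissue lowest. Individual plaques will overlap, but the within-mouse averages should favour dense cores because more of the sampled protein is in cross-β fibrils. This would not by itself show that the individual fibrils differ in structure between classes.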